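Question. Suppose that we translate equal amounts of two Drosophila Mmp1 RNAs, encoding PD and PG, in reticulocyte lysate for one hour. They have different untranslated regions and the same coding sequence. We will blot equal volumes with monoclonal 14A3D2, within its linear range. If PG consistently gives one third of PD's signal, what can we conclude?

Model answer. Comparing differently named targets with a single probe can confuse poor recognition with scarcity. That requires the targets to differ in what the probe binds. It happens with Mmp1 PJ, which 14A3D2 misses although it detects PF and PC, probably because the epitope lies just beyond the hemopexin domain, in sequence that PJ lacks.

These reactions, however, make the same polypeptide in the same extract. Specificity follows from how each protein's sequence matches the entire immunogen, and PD and PG, like PF, are database names for one protein. Read the bands at face value, and conclude that the PG RNA yields about one third as much protein under these conditions.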